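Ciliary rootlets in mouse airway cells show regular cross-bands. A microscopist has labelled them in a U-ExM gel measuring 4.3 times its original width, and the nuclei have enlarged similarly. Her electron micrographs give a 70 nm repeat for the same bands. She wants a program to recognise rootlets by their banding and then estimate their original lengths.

**What does 70 nm × 4.3 tell her?**

It gives a first guess of about 300 nm, which the nuclei cannot confirm. Parts of one cell can expand unequally. In *Trypanosoma brucei*, corset spacing goes from about 50 to 300 nm, apparently sixfold, although gel, cell length and axonemes indicate around 4.7-fold. Whether rootlets deviate must be measured.

**What must happen before she chooses a detection window?**

She needs a broad search, initially 0.8–2 times the guess, or about 240–600 nm. She should average the planes containing each of about ten rootlets lying flat near the coverslip, take Fourier transforms and locate the dominant frequency band along each rootlet. Its reciprocal gives the period. Transforming back with only that band should show the striations, while excluding it should mostly remove them. The final window surrounds the measured mean and covers the variation among rootlets.

**Can she divide lengths by 4.3?**

That would not reliably recover native lengths. She should report expanded lengths, the gel factor and the apparent local factor (measured period/70 nm), remembering that electron microscopy shrinkage would inflate the last.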